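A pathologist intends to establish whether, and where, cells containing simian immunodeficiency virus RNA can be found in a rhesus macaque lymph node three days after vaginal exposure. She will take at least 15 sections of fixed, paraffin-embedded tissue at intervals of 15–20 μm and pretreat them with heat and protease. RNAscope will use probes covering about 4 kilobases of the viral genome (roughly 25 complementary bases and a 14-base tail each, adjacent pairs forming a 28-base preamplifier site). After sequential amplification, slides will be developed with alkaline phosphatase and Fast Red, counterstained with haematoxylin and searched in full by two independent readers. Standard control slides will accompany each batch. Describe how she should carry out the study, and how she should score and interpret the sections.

The split 28-base preamplifier site is the key detail. With infected cells so rare at three days, stray staining could matter, but a lone misbound probe cannot stably hold the preamplifier, and a cell full of signal requires many correctly paired probes. Nonspecific binding is therefore an unlikely mimic, and the batch controls would reveal reagent background.

She should proceed as planned, accepting batches with clean negative and strong positive controls. Each reader should score nucleated cells with clustered or confluent red dots, recording their number per area and location (sinus, paracortex or follicle), then reconcile disagreements. Agreed cells establish that viral RNA is present there. Finding none means only that it was undetected in the sampled tissue.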